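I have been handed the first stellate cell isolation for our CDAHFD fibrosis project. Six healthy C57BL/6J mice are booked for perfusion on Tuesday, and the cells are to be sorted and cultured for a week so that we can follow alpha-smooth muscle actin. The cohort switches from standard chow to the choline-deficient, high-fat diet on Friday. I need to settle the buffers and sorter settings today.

Most people would reach for the ordinary isolation, with sterile buffers, normal enzyme concentrations and a blue fluorescence gate. Is there a reason for me to do more?

There would be after roughly 9–15 weeks of this diet. By then the liver itself can bring bacteria into a preparation, probably after they cross from the gut, and careful handling cannot keep them out. That calls for penicillin, streptomycin and gentamicin in each buffer from digestion onward. Those livers also yield delicate, green-autofluorescent cells full of droplets, apparently stellate cells, which need their own gate.

But my perfusions are on Tuesday, and the diet begins on Friday. These six animals will have eaten only chow, so they have no diet-induced disease to plan around.

I will make up our usual buffers without extra antibiotics, digest at normal strength, run the Nycodenz gradient and collect the blue cells under 405 nm excitation. Then I will count them, plate them in our regular medium and follow their activation as planned.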